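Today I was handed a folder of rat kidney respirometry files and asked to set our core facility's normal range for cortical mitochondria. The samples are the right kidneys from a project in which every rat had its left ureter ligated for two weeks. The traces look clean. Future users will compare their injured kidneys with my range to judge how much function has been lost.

A quick average could define impaired respiration as normal and make later injuries look mild. These kidneys were filtering extra and sharing blood with an obstructed organ. In mice, two weeks of obstruction can substantially impair the opposite kidney's mitochondria, so even agreement with the left kidneys wouldn't reassure me.

I can't assume rats behave identically. I'll request new ligated and sham-operated rats, assay them together, and build the range from the shams. I'll consider including the old files only if the contralateral-minus-sham confidence interval excludes a meaningful difference for each substrate.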